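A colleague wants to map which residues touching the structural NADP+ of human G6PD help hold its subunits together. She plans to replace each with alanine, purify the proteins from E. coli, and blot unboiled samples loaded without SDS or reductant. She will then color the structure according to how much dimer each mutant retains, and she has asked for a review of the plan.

The customary scoring treats retained dimer as proof that a contact is dispensable, which could make badly damaged mutants look the healthiest. Under these conditions wild type is roughly 70% monomer, while some severe variants accumulate the slowest of three bands near 116 kDa. Those variants lack tetramer on a sizing column and have little or no activity.

Because laboratories disagree on this pattern, she should first blot and assay wild type and a known Class I variant, at least three times. She should quantify the monomer and each dimer band individually. If the weak variant consistently trades monomer for slow dimer, the same shift in an alanine mutant marks a suspected defect. If it does not, the gel should stay out of the map.

Even a reproducible shift cannot show that NADP+ binding is lost, since mutations far from the site produce it too. Nor does a normal lane clear a residue, because a mutant can run mainly as monomer and still fail to form tetramer.

She should color the structure by tetramer loss on size-exclusion chromatography, with activity and thermostability listed for every mutant.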